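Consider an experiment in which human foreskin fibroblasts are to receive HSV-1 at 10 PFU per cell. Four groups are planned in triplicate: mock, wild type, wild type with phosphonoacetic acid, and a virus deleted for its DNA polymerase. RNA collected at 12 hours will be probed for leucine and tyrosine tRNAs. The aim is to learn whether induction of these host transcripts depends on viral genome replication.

A cell in which the viral polymerase is blocked contains far less viral RNA, since templates are few and late promoters stay inactive. With the deletion virus, expect about a twentieth of the normal amount. Drug and deletion share this side effect, so their agreement is weak evidence. Both abolish tRNA induction, whereas a nonreplicating mutant lacking the regulator ICP4 induces at roughly wild-type strength. The leading suspicion is that polymerase blocks push viral expression below what induction needs.

Make the ICP4 mutant a fifth group. In all five, count genomes by qPCR and score tRNA precursors separately, as they rise much more than mature forms. To compare expression, add ERCC spike-ins to 500 ng of total RNA, deplete ribosomal RNA, sequence, and calculate viral mapped reads ÷ spike-in reads × 1,000,000.

Failure of the mutant to induce would be inconclusive, because it also makes less viral RNA. A first try then would be adjusting the inoculum to match an inducing infection's viral RNA. If induction survives any verified block, conclude that replication is not strictly required.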